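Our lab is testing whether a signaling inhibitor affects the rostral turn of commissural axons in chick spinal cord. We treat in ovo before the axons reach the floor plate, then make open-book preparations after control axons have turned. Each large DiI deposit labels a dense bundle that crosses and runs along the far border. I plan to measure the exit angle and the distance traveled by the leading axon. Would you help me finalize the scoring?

Both planned measurements depend on axons that have already made the turn. A large share could be stuck at the floor plate exit while the leaders travel the usual distance in the usual direction. You need a measure of how much of the bundle continues.

Start with pilot controls, because the evidence for this approach comes from the Xenopus optic tract and your normal value may differ. Define the exit border anatomically, and settle on an edge threshold and a fixed stretch of longitudinal tract.

On coded images, take the bundle's perpendicular width at the turn and its greatest width within that stretch. Divide the second by the first. Do this even where the leaders look perfect. Use zero when nothing continues, and list bundles that fall short of the exit separately. Sparse or normally branching bundles are unsuitable. Average sites within each embryo, then compare with vehicle controls.

If the ratio drops, examine both widths and locate the growth cones. Clustering at the exit supports stalling, whereas scattered tips call for a later stage to test slow growth. Score caudal turns separately.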